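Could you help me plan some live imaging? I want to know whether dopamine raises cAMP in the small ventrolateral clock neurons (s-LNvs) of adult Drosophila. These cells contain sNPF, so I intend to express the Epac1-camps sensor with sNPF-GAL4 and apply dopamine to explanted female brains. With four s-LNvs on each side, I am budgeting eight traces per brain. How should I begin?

Each trace comes from a cell in which the driver has produced enough sensor to see. Your eight comes from peptide maps, and at least one sNPF-GAL4 line rarely labels s-LNvs, with females averaging about zero even when a strong reporter is antibody-stained.

Cross your stock to 40xUAS-mCD8::GFP, stain about five female brains for GFP and PDF, and count GFP-positive cells among the small PDF neurons. If you find about four per side, confirm with your sensor and budget from that count. If you find almost none, validate PDF-GAL4 with the sensor before booking the microscope.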